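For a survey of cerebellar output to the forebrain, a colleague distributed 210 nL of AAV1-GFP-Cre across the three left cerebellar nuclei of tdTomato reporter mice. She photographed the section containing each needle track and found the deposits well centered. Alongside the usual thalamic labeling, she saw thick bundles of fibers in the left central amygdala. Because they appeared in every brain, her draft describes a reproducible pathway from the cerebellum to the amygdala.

These photographs cannot establish where the fibers originate. Virus can infect parabrachial neurons despite a well-centered deposit, probably by traveling along the superior cerebellar peduncle, and those neurons project heavily to the ipsilateral central amygdala. Her large volume adds to the concern, and repeating the surgery can simply repeat the leak.

She should follow the peduncle forward and inspect the entire left parabrachial nucleus, including the external lateral part. Red cells alone settle nothing, since this region also receives cerebellar input. With imaging settings fixed, she should compare its nuclear GFP with the injection core and ventrolateral thalamus. Brightness approaching the core suggests direct infection, although this is only a rough test. Labeled reuniens cells would be another warning.

Brains with substantial infection or strong parabrachial output labeling should be dropped, which here may mean all of them. Smaller, more dorsal injections are the next step, though no volume is known to be safe. The draft should call the pathway unresolved, and any claim of a direct projection needs independent support, such as retrograde tracing from the amygdala.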